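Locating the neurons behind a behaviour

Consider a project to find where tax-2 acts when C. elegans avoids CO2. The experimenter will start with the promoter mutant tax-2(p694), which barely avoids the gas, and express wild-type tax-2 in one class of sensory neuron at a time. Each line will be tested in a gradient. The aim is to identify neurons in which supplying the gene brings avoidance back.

Rescue data arise from the difference between a defective animal and the same mutant with the gene supplied to chosen cells. The starting strain must have a strong defect that expression can reverse, but it need not lack the gene entirely.

Complete loss matters when one argues that a remaining response is independent of the gene. The late CO2 rise in AFD neurons is an example, since it increases in p694 and drops out of null recordings. Judging that phase calls for a true null and wild-type controls of similar brightness.

The present project draws its conclusion from behaviour regained, and p694 provides ample room for recovery. Establish several independent lines for each construct, and assay transgenic animals beside their non-transgenic siblings and wild type. For each assay, subtract the number on the air side from the number on the CO2 side and divide by the total. Repeat on different days.

The promoter mutant is therefore a suitable host. Where avoidance returns consistently, conclude that expression in those neurons is sufficient to restore it in this background.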